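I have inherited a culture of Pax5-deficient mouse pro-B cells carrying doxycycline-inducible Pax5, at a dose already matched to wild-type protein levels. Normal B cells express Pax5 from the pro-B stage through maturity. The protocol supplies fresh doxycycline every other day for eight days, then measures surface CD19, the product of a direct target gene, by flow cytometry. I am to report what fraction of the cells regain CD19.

Could all that redosing work against me? It can when a factor normally appears at specification and then falls. With Etv2 in zebrafish muscle, one heat shock gives strong ectopic kdrl:GFP, whereas four at 12-hour intervals leave essentially none. With such a factor I would compare pulse numbers. I would also try continuous induction with and without withdrawal, since human cultures can convert while ETV2 stays on.

Pax5, however, normally stays on in these very cells. It maintains B cell identity, and CD19 expression depends on its continued presence. Supplying it steadily at wild-type levels restores the normal condition. There is no brief developmental pulse for me to overrun, so I will follow the protocol as written.

1. I will split the culture into induced and uninduced wells at equal density, with the usual IL-7 and stromal support. Wild-type pro-B cells will be my positive control, and deficient cells without the construct will receive doxycycline as a drug control.

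2. I will add doxycycline on day zero and renew it on days two, four and six, feeding and splitting all wells alike.

3. On day eight, I will harvest the cells, count them, and stain for CD19 alongside a viability dye. A separate aliquot will get an intracellular Pax5 stain to confirm induction.

4. I will gate on live single lymphoid cells and set the CD19 threshold using the deficient cells without the construct. The uninduced wells will reveal any leaky expression.

5. I will divide CD19-positive events by all events in that gate, then report the mean and spread from three independent inductions beside the controls.

That fraction can be read at face value as CD19 restoration. If it is low, I will start with the ordinary explanations, such as old doxycycline or a silenced construct.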